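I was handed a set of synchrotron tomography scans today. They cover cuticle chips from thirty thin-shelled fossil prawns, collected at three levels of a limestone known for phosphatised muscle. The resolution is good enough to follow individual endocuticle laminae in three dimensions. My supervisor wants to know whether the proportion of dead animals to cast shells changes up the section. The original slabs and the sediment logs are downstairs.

I could segment the laminae and label every complete stack a carcass. But what would a moult look like in these scans? Quite possibly the same. Thin prawn shells can be shed with even the innermost fine laminae in place, whatever happens in lobsters. Tomography spares me ragged fracture surfaces, but a better view of a shared feature cannot separate the groups. I can't even write "probably a carcass". Perhaps lightly calcified animals resorb less, although that is untested.

So I need the slabs. My first question, separately for each level, is whether comparable prawns routinely keep their muscle. If one level seldom preserves it, treating empty bodies as moults would manufacture the very trend we are looking for. There I would have only articulation and burial context, and many more unassigned fossils.

Then I'll go over each body in ordinary light and under a 365 nm lamp. Anything with muscle is a carcass. Glow won't be enough, as cuticle luminesces too. Where I see no flesh, I'll record emission from several patches of roughly a square millimetre, using a 410 nm long-pass filter, and divide each curve by its highest value. Definite muscle and cuticle from this limestone will be my standards.

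I also want to know which bodies lack just the carapace, with sternum, legs and pleon still together. That suggests moulting, provided the logs show calm water and prompt covering. A whole cephalothorax parted from the pleon sounds more like decay.

I'll label well-exposed bodies without their expected muscle as moults, and flag those with selective carapace loss as the firmest. Everything unresolved stays indeterminate, and my spreadsheet gets an evidence column.

Only then will I compare levels. The scans can come last, to check whether any cuticle feature actually differs between the groups in our species.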